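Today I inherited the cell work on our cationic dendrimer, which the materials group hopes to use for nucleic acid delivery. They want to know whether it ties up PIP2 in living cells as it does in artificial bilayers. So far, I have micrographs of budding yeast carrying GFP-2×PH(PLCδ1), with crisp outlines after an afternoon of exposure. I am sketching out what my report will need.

I must lower PIP2 partway and then repeat the exposure. Those outlines could persist simply because the probe outcompetes the dendrimer.

I will induce myristoylated PI3K p110α to reach intermediate labeling, then ask whether dendrimer reduces the percentage of outlined cells more than in kinase-dead controls. For growth, I will omit the probe and use soluble p110α, harmless by itself, looking for extra sensitivity over its control on identical medium. Only neomycin supports this strategy so far, so I want both answers to agree before reporting reduced availability.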